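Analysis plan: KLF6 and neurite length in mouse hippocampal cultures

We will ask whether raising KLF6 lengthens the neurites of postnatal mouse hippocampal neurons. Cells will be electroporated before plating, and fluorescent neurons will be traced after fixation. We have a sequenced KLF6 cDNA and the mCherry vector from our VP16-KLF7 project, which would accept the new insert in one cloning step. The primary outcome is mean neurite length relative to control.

A quick swap into the old vector could yield the conclusion that KLF6 does nothing when the construct is at fault. Expressed as KLF6-2A-mCherry, KLF6 can lose about two thirds of its growth effect, although its relative VP16-KLF7 works in that arrangement. Our most important decision is therefore to keep KLF6 untagged and deliver the marker on its own plasmid.

1. We will clone wildtype KLF6, with its stop codon and without VP16, into a CMV vector. EBFP in that backbone will be the control.
2. Each will be mixed with a separate EGFP plasmid at one part reporter to four parts test or control plasmid, with total DNA held equal.
3. We will include pups about seven days old, since vigorous baseline growth in younger neurons may obscure a gain.
4. After two to three days, we will stain for βIII-tubulin and trace at least 200 EGFP-positive neurons per condition.
5. We will immunostain to confirm elevated KLF6 in green cells, adjusting the ratio if overlap is poor. With good co-expression, cells carrying only EGFP should dilute the effect by less than a tenth.
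6. Statistical comparisons will use culture means from at least three litters.

The evidence against the linked design is limited to one configuration in rat cortical neurons, and the age guidance also comes from that cell type. If we later need a linked reporter, we will run it beside untagged KLF6 in our own cultures and calculate retained activity from mean lengths as (linked − control)/(untagged − control). Only a value near one will justify switching. Red fluorescence and a correctly sized western band will not suffice, because neither measures activity. No negative result from a tagged construct will be reported until it has been retested with the untagged gene.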